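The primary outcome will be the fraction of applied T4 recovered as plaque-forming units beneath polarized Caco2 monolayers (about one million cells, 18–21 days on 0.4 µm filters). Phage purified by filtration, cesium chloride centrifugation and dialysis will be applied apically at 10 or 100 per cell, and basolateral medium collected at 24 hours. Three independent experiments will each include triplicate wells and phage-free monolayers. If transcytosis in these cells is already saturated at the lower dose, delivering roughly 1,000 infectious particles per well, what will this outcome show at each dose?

With about a million cells per well, your two doses are 10⁷ and 10⁸ plaque-forming units. If transport is already saturated at the lower dose, the extra phage adds nothing to the number delivered, while increasing the denominator of your outcome tenfold.

The main thing that could disturb this is leakage between cells. If the preparation loosened tight junctions, passage would rise with dose and be counted as transcytosis. It would not take much, since a leak of one particle in 100,000 at the higher dose would equal your transported signal. However, T4 does not infect human cells, and cesium chloride banding followed by dialysis removes most bacterial debris and the salt. Mature Caco2 monolayers are also fairly insensitive to residual apical endotoxin. T4 is roughly 200 nm long, so it would need an actual gap in the epithelium, far beyond a slight increase in junctional permeability. Damage from this preparation is therefore unlikely. Resistance readings before and after exposure would identify grossly faulty wells, and an occasional pinhole would probably appear as a conspicuously high count.

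Losses on the filter or during the 24 hours could also reduce recovery, but T4 can pass 0.4 µm pores and is reasonably stable in medium. Your figure already refers to infectious particles delivered, and 1,000 is readily countable if you plate a substantial portion of the lower chamber.

You should see a recovered fraction of about 10⁻⁴ (0.01%) at 10 phages per cell and about 10⁻⁵ (0.001%) at 100 per cell, with no plaques from phage-free monolayers. That tenfold fall is what saturation predicts, and it does not mean that the higher dose inhibits transport. Report the absolute recovery alongside it, so that the plateau of roughly 1,000 particles per well is visible.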